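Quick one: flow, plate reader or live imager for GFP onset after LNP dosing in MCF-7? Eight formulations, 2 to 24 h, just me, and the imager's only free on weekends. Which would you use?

I'd use the live imager over a weekend, provided it has temperature and CO2 control. It follows the same wells from 2 to 24 hours, with no overnight harvesting for you.

- Seed about 10,000 cells per well in a black, clear-bottom 96-well plate on Thursday or Friday, aiming for 50 to 60% confluence, since MCF-7 clumps are hard to segment.
- Dose on Saturday in phenol-red-free complete medium. Eight formulations in triplicate at two doses, say 25 and 100 ng mRNA per well, leave room for untreated and positive controls. Fill the edge wells with PBS.
- Image phase and GFP every 30 to 60 minutes, with three or four fields per well. Start straight after dosing, as GFP can appear by 2 hours, and set the exposure on wells transfected the day before.
- Report time to half-maximal signal alongside first detection, because brighter formulations cross a threshold sooner even with identical kinetics.

Harvest the same plate for flow at 24 hours to get percent positive and viability, and repeat on two more weekends.

If you can't wait for the imager, use flow at 2, 4, 6, 8 and 24 hours, fixing each harvest and running them together. If treated wells gain a low-FSC population, check an unfixed sample with propidium iodide and annexin V, since LNP-damaged cells barely express, may pass a fixable dye and can mimic slow onset. I'd skip the plate reader unless you can switch to luciferase, because early GFP gets lost in the background.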